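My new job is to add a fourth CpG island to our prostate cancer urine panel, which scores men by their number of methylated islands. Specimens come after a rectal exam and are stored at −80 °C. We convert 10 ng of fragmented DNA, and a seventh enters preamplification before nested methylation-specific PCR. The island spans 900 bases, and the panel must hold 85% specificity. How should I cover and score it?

I'll begin by counting what goes into the tube. A seventh of 10 ng is about 430 copies of each target before losses, with few from tumor. Wherever detection hangs on a handful of molecules, one target may be present while its neighbor is absent, and no amount of amplification recovers the absent one.

Methylation may well span this island, but its regions will arrive on separate fragments, and its strands become separate templates after bisulfite. Treating one amplicon as the whole island would probably cost me true cases. Urine assays on different regions and strands often detect substantially different men, and the exam doesn't prevent it. Sampling is the likely reason, although patchy methylation could contribute.

So I'll place two short amplicons apart, on opposite strands, and run both on every specimen. Either one makes the island positive. I'll keep the stronger signal and count the island once.

To forecast, I'll take the single-assay counts a and b among N cases, find U = a + b − ab/N, and use M + 0.7(U − M), where M is the larger count. That factor is only a rough guide. Controls get the same calculation, because their positives accumulate as well. After a pilot on patient urine, I'll keep the second amplicon if the trade is worthwhile and recheck the panel threshold against 85% specificity.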